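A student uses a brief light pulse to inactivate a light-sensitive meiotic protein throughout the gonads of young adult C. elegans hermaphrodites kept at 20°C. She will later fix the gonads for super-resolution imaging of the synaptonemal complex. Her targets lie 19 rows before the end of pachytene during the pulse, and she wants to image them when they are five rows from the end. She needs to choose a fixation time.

**How should she split the path?**

She should divide it where late pachytene begins, 12 rows from the end, because nuclei slow as they advance. Seven rows pass at about 0.79 rows per hour and seven at 0.57.

**When should she fix?**

She should wait 7 ÷ 0.79 + 7 ÷ 0.57, or about 21 hours. Assuming one row hourly gives 14 hours, leaving her targets four rows short.

**How can she confirm this?**

These rates rest on small samples, so she should track photoconverted nuclei through each segment, or also fix a few hours either side.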